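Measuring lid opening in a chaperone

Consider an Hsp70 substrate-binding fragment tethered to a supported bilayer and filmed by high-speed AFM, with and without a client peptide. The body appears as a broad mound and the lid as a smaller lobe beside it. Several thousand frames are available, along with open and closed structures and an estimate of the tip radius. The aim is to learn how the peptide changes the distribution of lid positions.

A tethered protein moves while the tip builds its image, so successive lines record different poses. Correlation with static templates counts every pixel equally and may explain the resulting jagged perimeter with a wrong lid position. Knowing the tip and limiting tilt do not remove this error.

The remedy is to put the motion into training data. Cluster molecular dynamics snapshots spanning lid opening into states. Render each snapshot twice, once still and once with a new Gaussian pose offset for every line. Begin with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Favor generous jitter, since distortion far beyond the training range can make about half the assignments wrong.

On at least a million pairs, train a vision transformer to classify and denoise, minimizing cross-entropy plus 100 times the mean squared error against the still image. Classify each real frame, and only then orient that state's central structure against the denoised image.

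Experimental validation is limited, so test on distorted images from withheld trajectories and compare populations with independent measurements.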